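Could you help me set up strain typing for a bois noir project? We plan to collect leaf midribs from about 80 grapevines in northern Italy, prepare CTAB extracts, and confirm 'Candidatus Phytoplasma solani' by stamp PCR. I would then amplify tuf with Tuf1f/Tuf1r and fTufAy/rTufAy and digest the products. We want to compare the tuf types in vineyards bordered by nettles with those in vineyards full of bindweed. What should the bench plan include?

Include a second route to a tuf product from the start. In sugar beet taproots from the Pannonian Plain, your primer combination leaves nearly half of infected samples with a faint band or none, and a semi-nested rerun recovers about nine in ten of those. Grapevine midribs in your laboratory may behave differently, so don't borrow those rates, but don't count on complete amplification either. Dropping blank lanes could leave you comparing small and possibly unrepresentative sets of vines.

1. Buy fusAF1, fusAF2 and tufBR1 along with your usual primers, and obtain tuf-a, tuf-b and tuf-d reference DNA.
2. Put all stamp-positive vines through your nested assay. Any clear band can go forward to digestion.
3. For each faint or missing band, amplify the original extract with fusAF1/tufBR1, and use that reaction as template for fusAF2/tufBR1. This is the first remedy to try in grapevine. Include a known positive and carry a water control through both rounds.
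4. Check how well it transfers by counting the initial failures and the recoveries in each group of vineyards. Sequence a few recovered products to confirm their identity, trimming them to the fTufAy/rTufAy region before you align them.
5. Set up one HpaII digest and one TaiI digest per product. Compare the patterns with the three references on an 8% polyacrylamide gel.
6. Where a vine reads as tuf-b but its stamp genotype belongs to the tuf-a cluster, sequence the product to look for tuf-b2. The gel will not tell it from tuf-b1.
7. Retain vines that fail both systems as infected plants with partial genotypes, and repeat any novel stamp sequence unsupported by another locus.

Make the nettle and bindweed comparison after the reruns are finished, and give the number of vines still untyped beside each group's result.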